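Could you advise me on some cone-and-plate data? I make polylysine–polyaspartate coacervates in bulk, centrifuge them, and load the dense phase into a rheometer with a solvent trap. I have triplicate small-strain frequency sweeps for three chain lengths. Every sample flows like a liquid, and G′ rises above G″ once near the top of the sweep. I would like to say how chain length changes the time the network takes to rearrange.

Get that time by fitting two Maxwell components to each sweep and taking the slower one. Coacervates often have fast conformational relaxation (viscosity η₀, time τ₀) alongside network rearrangement (η₁, τ₁). Once η₀/η₁ exceeds roughly 0.25, the inverse crossover frequency sits nearer τ₀. Even a single clean crossing can then give a time severalfold to over tenfold too short and put your chain lengths in the wrong order.

Convert any frequencies in hertz to rad/s, then fit these together, summing over i = 0 and 1:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Use shared, nonnegative parameters, τ₀ < τ₁, logarithmic residuals and several starting guesses. Accept τ₀ = 0 or a single component if the residuals and an information criterion support it. Bootstrap your replicates, confirm that 1/τ₁ falls inside the sweep, and check that η₀ + η₁ matches low-frequency G″/ω.

Compare chain lengths by τ₁, listing τ₀ and η₀/η₁ alongside it. If the longest chains give a broad spectrum, they may have no single rearrangement time.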